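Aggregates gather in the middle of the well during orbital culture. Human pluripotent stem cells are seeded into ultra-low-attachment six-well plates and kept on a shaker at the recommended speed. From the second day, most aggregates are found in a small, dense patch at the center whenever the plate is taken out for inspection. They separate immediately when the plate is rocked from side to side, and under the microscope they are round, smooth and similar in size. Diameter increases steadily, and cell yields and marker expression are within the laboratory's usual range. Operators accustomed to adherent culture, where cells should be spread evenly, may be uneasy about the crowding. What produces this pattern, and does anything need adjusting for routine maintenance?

The pattern is a normal result of orbital shaking, and nothing needs adjusting. Swirling sets up a secondary circulation in which medium moves outward near the surface, down at the wall and inward along the bottom. Aggregates heavy enough to settle are carried to the center, much as tea leaves collect in a stirred cup. The patch appears around the second day because aggregates are then large enough to sink readily, and they settle further as soon as the shaker stops.

Even spreading matters in adherent culture because cells stay where they attach. Suspended aggregates move against one another while medium circulates around them. Immediate separation on rocking shows that they are not fusing, and their uniform shape, steady growth, and usual yields and markers confirm that the crowding is harmless.

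For routine maintenance:

1. Keep the established speed and volume, since both affect the flow and therefore aggregate size. Raising the speed to scatter the patch may only add shear. Record the orbit diameter too, because the same rpm behaves differently on another shaker.
2. Use the clustering when feeding. Swirl to gather the aggregates, tilt the plate, let them settle at the lower edge for a minute or two, and remove medium from the surface.
3. Keep inspections to a few minutes, because aggregates left touching without movement can stick together. Rock the plate before returning it, and confirm that the shaker has restarted.
4. Disperse the aggregates before imaging or sampling so that measurements are representative, and passage on the usual schedule, typically before diameters much exceed 300 µm.

A change would be warranted only if aggregates stopped separating, formed dumbbells or chains, or became increasingly uneven. In that event, check for shaker interruptions and errors in volume or seeding density before trying an increase of 5 to 10 rpm. A photograph of the normal central patch in the protocol will help reassure operators new to suspension culture.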